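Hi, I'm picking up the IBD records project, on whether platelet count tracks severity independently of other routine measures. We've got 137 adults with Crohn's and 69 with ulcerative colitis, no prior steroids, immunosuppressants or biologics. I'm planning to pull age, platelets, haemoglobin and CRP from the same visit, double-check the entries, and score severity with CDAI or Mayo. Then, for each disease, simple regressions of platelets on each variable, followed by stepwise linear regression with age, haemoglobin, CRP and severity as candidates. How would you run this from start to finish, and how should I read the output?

Linear regression separates predictors best when each has plenty of variation of its own. Severity, haemoglobin and CRP all reflect inflammation, so their overlap deserves sizing. In IBD, however, symptoms and blood markers usually agree only moderately, with correlations of roughly 0.3–0.6. That implies variance inflation factors around 1.2–2, whereas serious instability needs values nearer 5–10. Collinearity should widen the intervals somewhat without defeating the analysis.

A second assumption is that the predictors are separate measurements. CDAI includes haematocrit, so a 1 g/dL fall in haemoglobin adds roughly 18 points. Against a CDAI spread of perhaps 100 points, this is a modest contribution, and keeping haemoglobin in the model largely accounts for it. Mayo has no laboratory component.

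Finally, stepwise selection can drop a relevant variable that narrowly misses its threshold, especially with 69 patients. With only four candidates, this is easily handled by also fitting all four together.

The plan is workable. Start by fixing one visit per patient, preferably before any transfusion or iron treatment, and verify units, missing values and score components. Keep the diseases separate, plot platelets against each variable, and log-transform CRP if it is skewed. Run the simple regressions, check variance inflation, then run the stepwise model with preset thresholds alongside the full model, inspecting residuals and influential points. Report coefficients with confidence intervals, per 100 CDAI points or per Mayo point. A positive severity coefficient that persists in the full model means platelets track severity beyond age, haemoglobin and CRP. One that shrinks towards zero with a tight interval means those measures carry much the same information, while a wide interval is inconclusive. Selection of severity in one disease but not the other does not by itself show that the diseases differ.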